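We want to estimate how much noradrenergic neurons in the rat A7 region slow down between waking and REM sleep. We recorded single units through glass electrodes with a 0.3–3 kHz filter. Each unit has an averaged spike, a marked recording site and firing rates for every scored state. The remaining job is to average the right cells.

Let D2 run from spike onset to the baseline crossing after the main peak, and D3 from onset to the following trough. Ordinary spikes stretch as a whole by some factor s, so D2 = sa and D3 ≈ 1.5sa. Noradrenergic-type spikes, often unnotched, add a trough delay d. Width confuses large s with added d, but dividing gives D3/D2 ≈ 1.5 for ordinary spikes and 1.5 + d/(sa) for delayed ones. Therefore, average candidates above about 1.7 whose sites lie among tyrosine hydroxylase-positive neurons. This cutoff is provisional, so confirm a gap in your ratio histogram.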